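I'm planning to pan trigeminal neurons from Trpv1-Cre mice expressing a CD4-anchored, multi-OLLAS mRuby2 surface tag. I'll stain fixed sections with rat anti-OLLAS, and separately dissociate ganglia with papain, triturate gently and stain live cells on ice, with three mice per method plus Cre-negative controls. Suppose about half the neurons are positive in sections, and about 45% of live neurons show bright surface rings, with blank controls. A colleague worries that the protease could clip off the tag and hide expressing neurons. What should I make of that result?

Live surface staining and panning work most simply on blood cells, which need no digestion and so keep their surface proteins. Trigeminal neurons must be freed with a protease, and papain has broad enough specificity to cut an exposed tag or linker. The concern is therefore reasonable, and the fixed sections provide the undigested comparison needed to size it.

If clipping hid many expressing neurons, the live positive fraction would fall well below the section value, and the remaining staining would probably be weak. Losing half of them would give about 25%. Instead, 45% against 50% suggests that roughly nine in ten remain detectable. Bright rings on intact cells stained on ice, with blank Cre-negative controls, show that specific epitope is available outside the cell. Some copies may be cut, but plenty remain.

The comparison also assumes that dissociation samples neurons evenly. Large neurons are more fragile, which could enrich the smaller Trpv1-lineage cells and offset some clipping. Concealing a major loss would require a strong and coincidentally matched bias, however, and the bright staining gives no hint of that. A five-point gap is well within ordinary differences between counting sections and counting dissociated cells.

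The result indicates that the tag survives this papain treatment well enough to identify most expressing neurons. Panning can go ahead with the same digestion conditions, with yield and purity assessed by mRuby2 in the bound and unbound fractions.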